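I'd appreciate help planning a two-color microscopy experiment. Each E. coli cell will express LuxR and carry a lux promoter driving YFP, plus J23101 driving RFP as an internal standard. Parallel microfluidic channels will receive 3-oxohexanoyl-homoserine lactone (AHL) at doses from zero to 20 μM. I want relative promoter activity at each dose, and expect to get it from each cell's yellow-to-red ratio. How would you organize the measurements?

Take your denominator from separate, uninduced cells. Your internal standard shares a cell with LuxR and AHL, which together repress J23101. In TOP10 in supplemented M9, with strong LuxR expression and a low-copy red reporter, it loses roughly three quarters of its activity at 20 μM and less at ordinary doses. A similar loss in your device would inflate the top ratio four- to fivefold.

1. Build a J23101-YFP reference matching the test in backbone, ribosome binding site, promoter-reporter junction and other cassettes.
2. Grow it in its own channel, supplied with solvent and no AHL.
3. Measure background-subtracted YFP production per unit cell size during exponential growth. This is your counterpart of the plate reader's (dF/dt)/OD.
4. Divide the test rate at every dose by that one reference rate.

Before trusting red across doses, you would need to compare it in solvent and at 20 μM, beside a promoter such as PlacIQ, which is unaffected under the conditions above. A fall in J23101 alone means specific repression, while a fall in both suggests a global effect that a fixed denominator won't correct. For your curve, use the separate channel and report it as AHL-free with LuxR present.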